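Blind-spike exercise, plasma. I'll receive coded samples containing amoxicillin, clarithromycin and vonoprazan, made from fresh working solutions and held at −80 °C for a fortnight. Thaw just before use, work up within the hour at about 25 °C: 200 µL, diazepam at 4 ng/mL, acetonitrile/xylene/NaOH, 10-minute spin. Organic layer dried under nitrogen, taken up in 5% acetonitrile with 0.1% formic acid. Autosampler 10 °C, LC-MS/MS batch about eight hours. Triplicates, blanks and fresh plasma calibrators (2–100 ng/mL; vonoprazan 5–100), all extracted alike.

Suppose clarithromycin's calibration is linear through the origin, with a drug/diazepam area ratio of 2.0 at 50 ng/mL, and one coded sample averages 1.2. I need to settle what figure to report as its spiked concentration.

The calculation assumes that clarithromycin gives the same response relative to diazepam in the coded sample as in the calibrators. Both are plasma and are extracted alike, and alkali converts clarithromycin to its readily extracted free base. Incomplete recovery or a small loss during work-up should therefore cancel, even though diazepam is chemically quite different.

Storage does not cancel. Only the coded sample spends a fortnight frozen and is then thawed, and diazepam added at extraction cannot correct for earlier loss. A 15% loss, comparable to the usual accuracy allowance, would make a spike of about 35 ng/mL read as 30. However, clarithromycin's main weakness is acid hydrolysis, and plasma is near neutral or slightly alkaline. Two weeks at −80 °C, one thaw and under an hour on the bench should cost, as a rough estimate, a few percent at most. Amoxicillin is more fragile, but that does not affect this figure.

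The acidic reconstitution solvent also deserves thought, since 0.1% formic acid has a pH near 2.7. Calibrators share this exposure, but the cancellation is incomplete if they are injected hours before the sample. Hydrolysis is much slower at this pH and 10 °C than in warm gastric acid, so the drift over eight hours is likely to fall within ordinary assay error. Neither risk justifies a correction.

The calibration slope is 2.0/50, or 0.040 per ng/mL, and the sample concentration is 1.2/0.040 = 30 ng/mL, well inside the calibrated range. No recovery or volume factor is needed because the calibrators underwent the same procedure. The figure to report is 30 ng/mL clarithromycin.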